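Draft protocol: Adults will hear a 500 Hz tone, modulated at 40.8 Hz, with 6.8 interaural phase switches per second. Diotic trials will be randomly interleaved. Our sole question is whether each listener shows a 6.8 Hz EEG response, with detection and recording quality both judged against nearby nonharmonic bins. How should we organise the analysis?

Comments: Fatigue is the obvious concern, but interleaving distributes it across conditions.

Two responses do share a frequency here, and coinciding signals get measured as one, much as two similarly sized fragments of the protein gasdermin D can merge on a blot and exaggerate its activation. The sixth switching harmonic may likewise inflate the 40.8 Hz envelope response, which is why modulation near 80 Hz is safer when that response certifies quality.

To mislead, however, the shared bin must enter a decision. Yours use only 6.8 Hz and nonharmonic noise, so keep the stimulus and analyse as usual.

1. Cut 5-second epochs and reject artifacts.
2. Average complex spectra within each condition.
3. Test the 6.8 Hz response against its neighbouring noise bins.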